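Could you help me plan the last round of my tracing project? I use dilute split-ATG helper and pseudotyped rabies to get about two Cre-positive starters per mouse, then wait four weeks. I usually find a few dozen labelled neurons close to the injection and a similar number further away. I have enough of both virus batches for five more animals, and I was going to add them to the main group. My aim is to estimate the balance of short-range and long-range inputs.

Spend those five injections on Cre-negative littermates. More experimental mice would only sharpen a biased estimate. Even your helper can make enough TVA without recombination to let the tracer in, producing untagged neurons near the injection that look exactly like inputs. These could make up much of your few dozen.

First, copy your protocol exactly, including batches, doses, target and sampling. Wait the full four weeks, because a shorter wait would miss labelling that appears later.

Second, tally the nearby cells in each littermate and search the distant regions. They should be blank, which is why the deduction applies only to your short-range count.

Third, take the littermate mean away from your mean short-range count, excluding starters, and divide by your mean long-range count. Bootstrap both sets of animals for a rough interval.

Finally, redo each mouse's ratio with the worst littermate's count deducted. Retain mice that fail to exceed it, noting that their short-range label cannot be separated from background. Publish all the counts, and base your conclusion on what withstands this harsher deduction.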